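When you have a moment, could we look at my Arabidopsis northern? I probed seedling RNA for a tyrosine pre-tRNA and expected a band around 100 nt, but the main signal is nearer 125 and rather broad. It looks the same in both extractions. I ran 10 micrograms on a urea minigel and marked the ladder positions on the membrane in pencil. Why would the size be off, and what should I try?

I'd suspect the sizing first, then precursor ends you haven't counted.

- If your ladder is DNA, it runs faster than RNA and inflates the estimate. Use a denatured RNA ladder, and check your pencil marks by reprobing this membrane for U6, just over 100 nt.
- If U6 sizes correctly, check that your prediction includes leader, intron and trailer. Arabidopsis has many tyrosine tRNA genes, so variable ends could explain both size and breadth. A trailer probe would test this.
- Residual structure or salt can also slow and broaden bands. Wash the pellet well, heat 5 micrograms in formamide and run a longer, hot 8% gel.

If it still runs at 125, sequence 3′ RACE products to look for long trailers or added tails.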